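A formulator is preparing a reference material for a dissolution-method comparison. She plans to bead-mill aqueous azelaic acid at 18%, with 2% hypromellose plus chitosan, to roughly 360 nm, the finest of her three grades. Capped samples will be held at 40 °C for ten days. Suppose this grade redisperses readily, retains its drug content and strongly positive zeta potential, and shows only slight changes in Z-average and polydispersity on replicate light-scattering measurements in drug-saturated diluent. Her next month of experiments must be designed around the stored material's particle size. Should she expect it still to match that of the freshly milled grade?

The reassuring observations do rule out some failures. Easy redispersion argues against caking, retained content against degradation, and the positive zeta potential suggests that chitosan still protects against aggregation. Saturating the diluent should also limit dissolution during measurement. None of these, though, prevents drug from moving between crystals through the water.

That route looks unusually open for azelaic acid. It dissolves at roughly two grams per liter at room temperature, far more than typical nanosuspension drugs, and considerably more when warm. The finest grade has the strongest drive to ripen, and holding it at 40 °C and then cooling it gives dissolved material a further chance to deposit on larger crystals. Hypromellose may slow this, but I would not count on it stopping growth.

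Wouldn't light scattering show that? It would if the whole population grew gradually, and it is normally sensitive to a few larger particles. But crystals many microns long can settle out of the beam or fall outside the useful range, leaving the instrument to report the remaining fines. The fresh reading could then describe nearly all the drug, while the stored reading describes only part of it. Replicates would agree, and both content and zeta potential could look unchanged. With 18 percent solids, plenty of fines could remain even after substantial mass had moved into coarse crystals, which is exactly the change that would alter dissolution.

So she should not assume a match. I think a coarse crystal fraction is more likely than not, although these measurements cannot establish it. Before committing the month, she should compare well-mixed stored and freshly milled samples by polarized-light microscopy without dilution, and by laser diffraction in saturated medium. She should then design around the measured volume distribution, using 360 nm only if no coarse population appears.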